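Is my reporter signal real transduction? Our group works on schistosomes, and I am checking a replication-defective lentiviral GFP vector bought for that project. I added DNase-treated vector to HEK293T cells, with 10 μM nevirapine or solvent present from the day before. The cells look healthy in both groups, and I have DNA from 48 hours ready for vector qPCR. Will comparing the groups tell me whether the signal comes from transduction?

Best answer: Yes. This comparison becomes unreliable in intact schistosomula, where antiretrovirals can leave the provirus signal undiminished even though sequencing supports integration. Those larvae call for heat-inactivated vector and vector–genome junctions. Your DNA comes from HEK293T cells, however, and nevirapine blocks HIV-1-based vectors well in human cultures.

Normalize vector copies to a host reference gene, then divide the treated value by the solvent value. A large drop shows that the signal depends on reverse transcription and supports transduction. If it barely changes, check for plasmid carryover or a bad drug stock.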